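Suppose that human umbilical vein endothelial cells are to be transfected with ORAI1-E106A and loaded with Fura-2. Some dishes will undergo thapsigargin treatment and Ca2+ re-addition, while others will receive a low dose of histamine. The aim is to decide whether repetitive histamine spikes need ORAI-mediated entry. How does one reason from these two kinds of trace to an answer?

A hasty reading would equate flat re-addition with zero entry and label surviving spikes ORAI-independent. That inference fails in carbachol-stimulated HEK293 cells, where pore mutants flatten re-addition but spare spiking that triple ORAI knockout runs down.

Start from what each trace measures. Re-addition reports influx competing with pumps and buffers, so a flat trace means only that entry is below detection. Spikes largely recycle stored Ca2+, so entry need only replace what is exported. An invisible influx could therefore sustain them, which is the favoured but unconfirmed explanation. It follows that block must be judged against spiking with no entry.

Endothelial behaviour cannot be assumed, since the related E106Q mutant spares spikes in HEK293 cells but largely stops them in HSG salivary cells. Choose a histamine dose that makes most controls oscillate. Record controls and verified expressers for 15 minutes, with and without 5 µM Gd3+. Trust this reference here only if all groups spike initially and treated controls run down.

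If Gd3+ reduces the mutants' late spikes, report partial block. If mutants match treated controls and Gd3+ adds nothing, accept functionally complete block for these conditions.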